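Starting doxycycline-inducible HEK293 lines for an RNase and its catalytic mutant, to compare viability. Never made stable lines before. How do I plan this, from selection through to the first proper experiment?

I'd use Flp-In T-REx 293 cells, since both constructs integrate at one locus and give comparable expression. Cotransfect pOG44 and your pcDNA5/FRT/TO construct at 9:1, including an empty vector line. Without those cells, use an all-in-one Tet-On lentivirus with puromycin.

After 48 hours, select with hygromycin (usually 100 to 200 µg/mL, confirmed by a kill curve) plus 15 µg/mL blasticidin. Use tetracycline-free serum throughout, because leaky RNase selects for nonexpressers. Once untransfected controls die and colonies appear, in two to three weeks, pool, expand and freeze early.

Titrate doxycycline from 0.1 to 1,000 ng/mL and blot at 24 hours to find matched expression. Then measure viability with and without doxycycline at 24, 48 and 72 hours in three independent experiments. CellTiter-Glo works well, backed by cell counts.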